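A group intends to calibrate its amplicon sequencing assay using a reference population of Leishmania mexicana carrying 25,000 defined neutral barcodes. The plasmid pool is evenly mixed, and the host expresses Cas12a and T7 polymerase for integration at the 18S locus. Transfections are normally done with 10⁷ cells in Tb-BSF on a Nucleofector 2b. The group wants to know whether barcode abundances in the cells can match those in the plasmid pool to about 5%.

Suppose that K cuvettes each hold N cells, which integrate a donor with probability p. Among V barcodes, founder counts are approximately Poisson with mean c = KNp/V. Their relative standard deviation is 1/√c, and outgrowth cannot reduce it. A 5% scatter therefore requires at least c = 400, so K = Vc/(Np) = 10⁷/(Np).

With Cas12a cutting in Tb-BSF, p is around 1/2,000, giving 2,000 routine cuvettes. The practical solution is to raise both N and p. The Lonza Basic Parasite Nucleofector kit lifts p roughly 20-fold, to about 0.01, and accommodates N = 10⁸. Hence K = 10. Still higher loads have no established per-cell benefit.

These values assume 100 µL of kit reagent plus 20 µL containing 10 µg each of linearized donor and validated crRNA template, pulsed once with X-001 in the kit's cuvette.

Since evidence for p is limited, measure it in a pilot. Selective wells seeded with m cells before growth remain empty with probability exp(−mp), so p = −ln(fraction empty)/m. Recalculate K, carry over ten million viable transfectants per passage, and sequence against the plasmid pool, because uneven growth adds further scatter.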